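Picture an almost bare agar plate. It holds the control for a yeast DNA repair assay: helicase-deficient cells given a circular plasmid whose telomere repeats probably hinder its upkeep. Repair is scored as test colonies over control colonies, so the barer this plate, the better repair looks.

Now picture a mouse ear, repeatedly lit with ultraviolet on one surface. Deep pigment rises there and, for reasons unknown, declines on the opposite surface. Score one against the other and you overstate the darkening. Both scores improve because the comparison standard deteriorates.

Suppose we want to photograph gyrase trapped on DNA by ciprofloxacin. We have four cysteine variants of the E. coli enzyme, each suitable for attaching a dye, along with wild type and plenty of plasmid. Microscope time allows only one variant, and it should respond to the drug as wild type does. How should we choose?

The customary tests give concentrations for half-maximal catalytic inhibition, IC50, and half-maximal cleavage, CC50. But CC50 uses each variant's own ceiling as its standard, and that ceiling can dwindle like the control colonies. A variant can keep its IC50, show the lowest CC50 of the set, and trap hardly any complexes. We might pick our worst candidate and photograph mostly empty DNA.

Here the standard is the very yield we want, so measure it. Check drug-free activity, match enzyme and DNA concentrations, and raise the drug until cleavage levels off. Record linear plasmid as a percentage of input, subtract each enzyme's drug-free cleavage, and compare the remaining height with wild type's in replicate. Choose a variant that preserves both that height and the potency, and reject one with a collapsed plateau, however attractive its midpoint.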